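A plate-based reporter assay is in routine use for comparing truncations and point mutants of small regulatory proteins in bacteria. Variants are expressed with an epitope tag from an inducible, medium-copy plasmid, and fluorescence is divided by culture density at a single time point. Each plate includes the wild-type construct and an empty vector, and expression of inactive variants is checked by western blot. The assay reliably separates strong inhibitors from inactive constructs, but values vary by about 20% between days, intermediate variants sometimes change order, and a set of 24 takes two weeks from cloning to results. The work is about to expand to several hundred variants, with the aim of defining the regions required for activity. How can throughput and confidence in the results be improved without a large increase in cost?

Reduce the assay noise first, then scale up in 96-well format. Much of the variation probably comes from reading cultures at different growth stages. Dilute overnight cultures 1:200 into one batch of defined medium, use frozen inducer aliquots, and read every 10 to 15 minutes, comparing blank-corrected fluorescence at matched density. Choose induction that gives about 80% of maximal wild-type inhibition, since saturation hides partial defects.

Scale each plate between its empty vector and wild type, with four wells each, and include two intermediate variants as standards. Test independent cultures on three days in shuffled positions. Report strong, intermediate and inactive classes, because mapping regions rarely requires exact ranks.

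Cloning probably takes most of the two weeks, so batch it by Golden Gate into a vector with a dropout marker and verify by barcoded amplicon sequencing. Start with truncations and blocks of three to five alanines, then make single substitutions within sensitive regions. Screen expression by dot blot, reserving westerns for variants that define a boundary.

Before calling a deleted region required, retest the short inactive fragments at that boundary untagged, beside untagged wild type and a null with a stop at codon 2. Even a small tag at either end may inactivate a short peptide, and a band shows only that the fusion accumulates.

If a sorter is available, an oligo pool sorted into four fluorescence bins and sequenced is usually cheaper for several hundred variants. Run two independent sorts with a few hundred cells per variant, include synonymous and codon 2 stop controls (later stops may leave an active peptide), and keep induction short to limit growth bias. Your existing variants provide a ready calibration set.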